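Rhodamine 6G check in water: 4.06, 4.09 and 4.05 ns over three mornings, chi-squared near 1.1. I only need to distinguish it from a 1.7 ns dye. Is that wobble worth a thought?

No, that's fine. Your readings span 40 ps, or about 1%, which is ordinary day-to-day scatter, and they agree with the accepted value of roughly 4.0 to 4.1 ns for rhodamine 6G in water. A chi-squared near 1.1 is also healthy, provided the residuals show no obvious pattern.

The gap to your 1.7 ns dye is about 2.4 ns, nearly 60 times that whole spread, so the wobble has no bearing on telling them apart. If each sample contains just one dye, a cutoff around 2.7 ns will do, and a few hundred photons per decay is enough when the background is low. If they will be mixed, fix the two lifetimes at their single-dye values and fit the amplitudes, aiming for at least 10,000 photons in total.

Keep the same settings and carry on with your samples. Those three readings make a useful baseline, and I'd only look into it if a later check moved by more than about 0.1 to 0.2 ns.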